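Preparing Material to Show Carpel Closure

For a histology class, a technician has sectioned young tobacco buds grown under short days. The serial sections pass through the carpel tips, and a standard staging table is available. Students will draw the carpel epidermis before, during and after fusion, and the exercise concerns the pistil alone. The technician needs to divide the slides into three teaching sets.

Sort the slides by the appearance of the carpels. This criterion causes trouble when it stands in for the anatomy of another organ. Tobacco carpels close slowly, so a bud with unfused tips may or may not have begun forming a tapetum in its anthers. In this exercise, however, the feature used for sorting is the very feature being taught, and no inference passes between organs.

Follow each pair of tips through adjacent sections. Put the specimen in the first set if the tips are separate, or if they touch while retaining two distinct epidermises. Put it in the second if that boundary has disappeared along part of the contact, and in the third if the tissue is continuous across the join. Checking neighboring sections prevents one oblique cut from deciding the assignment.

Label the sets as unfused, fusing and fused carpels, then choose the clearest examples for drawing. Neither anther scoring nor estimates of bud age would change these assignments, so the slides can go straight to the class.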